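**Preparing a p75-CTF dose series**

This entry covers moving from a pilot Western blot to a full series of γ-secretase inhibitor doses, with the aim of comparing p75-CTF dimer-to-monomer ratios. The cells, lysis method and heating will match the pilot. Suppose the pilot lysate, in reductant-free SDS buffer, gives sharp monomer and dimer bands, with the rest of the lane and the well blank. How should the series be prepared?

1. Inspect the pilot lane. Unreduced p75-CTF lysates can smear and show little monomer. In those cases we start with 1% β-mercaptoethanol, which appears to clear smearing and keep dimer, and check it against a 0% aliquot. This pilot has sharp bands and an empty well.
2. Keep the reductant-free buffer. There is no smear to remove, and reductant could break some Cys257-linked dimer.
3. Prepare every dose identically, because ratios are comparable only under matching conditions. Record the reductant as 0% and run the series.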